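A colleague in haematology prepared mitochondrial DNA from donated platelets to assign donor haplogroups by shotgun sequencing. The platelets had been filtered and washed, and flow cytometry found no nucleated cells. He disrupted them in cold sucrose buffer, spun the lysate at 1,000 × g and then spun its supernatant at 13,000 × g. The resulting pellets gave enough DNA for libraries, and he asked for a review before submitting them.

Taking the first pellet after a low-speed clearing spin as mitochondrial is standard practice, and it can fail when nuclear DNA slips through the clearing step. This happens in homogenates of moth thorax, possibly because nuclei are small or broken. There, the remedy is to remove nuclear material at an empirically chosen force, around 6,000 × g, and only then harvest mitochondria from the supernatant at 13,000 × g.

That problem requires nuclei in the starting material. Platelets contain mitochondria but have no nucleus, and these suspensions had no detectable nucleated cells. His lysates thus lacked any substantial source of nuclear DNA. Inserting another spin would have almost nothing to remove, and would throw away some of the mitochondria he needs. There is likewise no reason to spend material testing a series of forces.

His preparation is appropriate as it stands. He should build barcoded libraries from the DNA already extracted, align the reads to the human mitochondrial reference, make the ordinary coverage checks and assign haplogroups from each donor's consensus sequence.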